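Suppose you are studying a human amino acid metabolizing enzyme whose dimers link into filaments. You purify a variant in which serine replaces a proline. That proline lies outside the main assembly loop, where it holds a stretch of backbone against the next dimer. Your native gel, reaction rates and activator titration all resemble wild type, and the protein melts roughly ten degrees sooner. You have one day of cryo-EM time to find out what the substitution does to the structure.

That backbone contact is what catches a microscopist's eye. It makes the proline an interface residue, and the early melting deepens the suspicion. Your grids could hold almost exclusively dimers. Why would the biochemistry miss that? Unlinked dimers can still work and respond to activator, and bands cannot certify filaments in ice. Filament tracing would overlook those dimers, so begin by blob-picking them, in boxes one and a half to two times their length, with no helical symmetry. Evidence here is slim, so look at your images, and trace filaments if you find them.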